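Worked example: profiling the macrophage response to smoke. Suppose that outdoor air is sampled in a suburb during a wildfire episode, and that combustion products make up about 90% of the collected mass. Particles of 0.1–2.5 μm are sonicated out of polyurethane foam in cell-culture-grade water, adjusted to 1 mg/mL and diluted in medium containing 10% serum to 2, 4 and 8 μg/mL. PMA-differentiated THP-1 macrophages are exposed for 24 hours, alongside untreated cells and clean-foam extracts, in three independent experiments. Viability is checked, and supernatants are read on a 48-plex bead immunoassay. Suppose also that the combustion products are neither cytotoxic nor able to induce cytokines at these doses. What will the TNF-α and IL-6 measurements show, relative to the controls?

I need to ask what the particle wells receive that the controls don't. Clean foam accounts for leachates and extraction water, but no outdoor air has passed through it. The remaining 10% of collected mass, up to 0.8 µg/mL of background dust, salts and biological material, therefore doesn't cancel. Its most potent likely ingredient is endotoxin, which survives sonication and, helped by serum binding proteins, induces both TNF-α and IL-6.

Is there enough? Ordinary outdoor fine particles carry very roughly 1–30 endotoxin units per milligram, with more in the coarse fraction excluded here. Applied to 0.8 µg/mL, that gives about 0.001–0.025 units/mL, or 0.1–2.5 pg/mL of reference lipopolysaccharide. PMA-differentiated THP-1 cells generally need something like tens of picograms per millilitre or more for a clear rise above their baseline. Fires can loft microbial material, but the whole sample would need roughly 10–100 units per milligram to reach that range. That is possible with a biologically rich plume, but is not what I would expect from fine particles dominated by combustion.

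The particles could also adsorb cytokines or disturb the bead reading, which clean foam wouldn't reproduce. However, 10% serum supplies several milligrams of protein per millilitre, hundreds of times the particle mass, so their surfaces will already be coated. Bead washing and gating further limit interference, and I expect little loss of signal.

I therefore expect TNF-α and IL-6 at 2, 4 and 8 µg/mL to be about the same as in untreated and clean-foam wells, with no convincing dose trend and unchanged viability. PMA may leave measurable baseline TNF-α, while IL-6 may sit near the detection limit. If both unexpectedly rose, I would measure endotoxin with a spike-recovery check and repeat with a TLR4 blocker before attributing the response to combustion products.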